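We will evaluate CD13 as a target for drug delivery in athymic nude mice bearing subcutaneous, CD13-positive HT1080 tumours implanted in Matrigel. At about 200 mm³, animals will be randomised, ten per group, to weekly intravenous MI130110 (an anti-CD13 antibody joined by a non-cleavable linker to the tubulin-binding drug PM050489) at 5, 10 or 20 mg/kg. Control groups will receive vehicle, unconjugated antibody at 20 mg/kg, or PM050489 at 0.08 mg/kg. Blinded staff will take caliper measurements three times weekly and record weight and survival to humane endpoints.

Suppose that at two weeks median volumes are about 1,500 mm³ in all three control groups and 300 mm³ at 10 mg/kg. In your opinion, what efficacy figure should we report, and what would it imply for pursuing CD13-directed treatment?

Let's start with growth: controls gained 1,300 mm³ and treated tumours gained 100 mm³. Matrigel can add bulk and supply growth factors, but every group receives it. Even a residual 100 mm³ would only move our treated-to-control ratio from 20% to 14%.

Next, the antibody and linker do more than target the drug, because they also keep it circulating. Free PM050489 probably clears much faster, so its failure doesn't exclude passive accumulation of conjugate. However, a non-cleavable linker requires cellular uptake and degradation, which favours CD13-mediated delivery as the main explanation. A non-binding conjugate would measure the remainder.

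Finally, an antibody raised against human CD13 probably misses mouse CD13. Our mice would then lack the binding to myeloid cells, liver and other normal tissues that could consume drug and cause toxicity in patients. That limits safety claims without changing the measured efficacy.

We should report a day-14 treated-to-control ratio of 20% at 10 mg/kg, meaning 80% smaller median tumours, or about 92% growth inhibition after subtracting baseline. This is strong inhibition without net regression. It supports pursuing CD13 for drug delivery, with a non-binding conjugate, a CD13-negative tumour and safety testing in a cross-reactive species as our next steps.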